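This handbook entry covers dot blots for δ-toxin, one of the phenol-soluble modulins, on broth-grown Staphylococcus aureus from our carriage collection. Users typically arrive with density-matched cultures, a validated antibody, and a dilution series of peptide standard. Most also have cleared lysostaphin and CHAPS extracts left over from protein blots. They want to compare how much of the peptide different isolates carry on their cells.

Those leftover extracts came from lysed cells, which yield less of these peptides, possibly through adsorption to released proteins or lipids.

1. Vortex intact cells from 5 ml in 300 µl of 2% CHAPS for 10 minutes, because washing recovers more.
2. Centrifuge at about 20,000g for 5 minutes to remove cells.
3. Blot the supernatant beside standards in matching buffer, because detergent affects membrane binding.
4. Report extractable surface peptide, since neither extract gives a total.
5. Compare lysed and intact halves of one pellet, because evidence across strains is thin.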